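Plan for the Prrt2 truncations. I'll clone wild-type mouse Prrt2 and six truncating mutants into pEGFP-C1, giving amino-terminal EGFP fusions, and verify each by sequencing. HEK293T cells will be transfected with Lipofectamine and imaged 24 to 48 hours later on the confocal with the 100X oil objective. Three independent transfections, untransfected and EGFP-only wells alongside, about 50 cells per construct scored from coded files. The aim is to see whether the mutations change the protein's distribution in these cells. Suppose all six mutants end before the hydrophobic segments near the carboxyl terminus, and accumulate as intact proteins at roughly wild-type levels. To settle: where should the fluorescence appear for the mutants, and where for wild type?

Prrt2 is anchored by its carboxyl-terminal hydrophobic region, with its long proline-rich amino-terminal portion facing the cytoplasm. It has no cleavable amino-terminal signal peptide for EGFP to obstruct. The tag therefore suits both forms, and translation passes through it before reaching any premature stop.

Besides losing the anchor, the mutants are smaller than wild type, and they are larger than the EGFP control. Size does not cancel in these comparisons, because it affects passage through nuclear pores. Free EGFP, at 27 kDa, enters readily, while fusions of roughly 30 to 60 kDa should enter at rates that depend on their length. This could alter the nuclear share among mutants, but could not create a membrane outline. Cleaved EGFP could mimic a soluble mutant, but the proteins are stipulated to be intact.

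Overexpression also acts unequally, even at matched levels, since only wild type must pass through the secretory pathway. Bright cells may retain some in the endoplasmic reticulum or Golgi. Retention would have to be nearly complete to hide the surface signal, which is unlikely in moderately expressing cells, and even retained protein would look different from a soluble pool.

Wild type should thus appear mainly at the plasma membrane, as a rim in mid-cell sections, with a dark nucleus and perhaps some perinuclear signal. All six mutants should lose that rim and spread diffusely through the cytoplasm, with variable nuclear fluorescence, the shortest probably resembling EGFP alone most closely. This would show loss of membrane anchoring, without implying active nuclear targeting.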